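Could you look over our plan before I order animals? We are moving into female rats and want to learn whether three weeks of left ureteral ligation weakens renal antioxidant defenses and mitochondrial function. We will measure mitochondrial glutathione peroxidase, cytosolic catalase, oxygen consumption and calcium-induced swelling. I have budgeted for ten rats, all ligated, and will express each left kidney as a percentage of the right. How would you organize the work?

Change the order to include sham-operated rats, because your percentages assume that the right kidney stays normal. It will carry extra filtration and be exposed to circulating injury signals. In mice, its mitochondria can be substantially impaired by two weeks, so a result near 100% could describe two damaged kidneys. Its glutathione peroxidase and catalase can also rise, making unchanged activity on the left look like depletion.

That evidence is narrow and comes from male mice. The following plan will show whether it applies to your rats at three weeks.

1. Randomize rats to ligation or to the same operation without the tie. Harvest both groups at three weeks, and include obstructed, contralateral and sham kidneys in every batch at equal protein concentration.
2. Decide beforehand what difference would matter for each endpoint.
3. Assay both enzymes, and measure respiration on pyruvate plus malate and on succinate plus rotenone. Normal results on one substrate do not clear the other.
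4. Record absolute absorbance at 520 nm and the calcium response, (initial − final)/initial. Mitochondria that start swollen may respond little, and normalized traces conceal their starting point.
5. Run EGTA and cyclosporin A controls to test whether low absorbance reflects permeability transition. Buffers can carry contaminating calcium, and purity also affects scattering. Compare recovery, without taking similar recovery as proof of health.
6. Calculate confidence intervals for obstructed minus sham, contralateral minus sham, and obstructed minus contralateral, pairing the last within rats. Accept the right kidney as normal for an endpoint only when its interval against sham excludes the difference you chose in step 2.

Obstructed minus sham answers your question, so make it the main result. If money is tight, cut an assay before you cut the shams, since they must be run alongside the ligated rats.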